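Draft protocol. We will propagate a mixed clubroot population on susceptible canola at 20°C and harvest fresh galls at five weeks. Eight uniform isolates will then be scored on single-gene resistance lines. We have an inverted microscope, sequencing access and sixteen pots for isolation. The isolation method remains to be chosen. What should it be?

Comments. You need genetic sameness, which needn't mean starting from one individual. Offspring packed together where they multiplied may already be alike, and together are likelier to establish. Infected root cells are such packets, each probably dominated by one genotype. Lone spores would typically give you two isolates or fewer, whereas whole cells infect most pots and usually yield nearly pure isolates.

1. Reserve parental tissue. Digest the rest, chopped, in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes.
2. Pick intact single cells, and wash away all free spores.
3. Vortex each gently with beads in 100 µL of water for 12 minutes, and inoculate three seedlings in one pot.
4. After five weeks, sequence parent and isolates to 40×. Score resistance only with isolates showing about 1% or fewer mixed SNPs.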